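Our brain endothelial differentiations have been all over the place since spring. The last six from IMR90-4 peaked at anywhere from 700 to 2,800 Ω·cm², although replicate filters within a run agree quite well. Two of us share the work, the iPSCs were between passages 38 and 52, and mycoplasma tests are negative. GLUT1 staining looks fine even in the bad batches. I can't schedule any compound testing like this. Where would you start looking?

I'd start with iPSC density at the beginning of differentiation. It strongly affects the final barrier and easily drifts between people. Since replicate filters agree, the cause probably acts on the whole batch, and GLUT1 can look fine across that entire resistance range.

First, list the six runs against operator, starting density, passage and reagent lots, marking anything that changed in spring. Then seed one suspension at about half, one and one and a half times your usual density, and count a spare well of each on the day you switch medium. For the unconditioned medium protocol, around 30,000 cells/cm² at that point is a reasonable target. Have both of you run the middle condition with the same reagents. If your results differ, watch each other's counting, Accutase timing and filter seeding. If you don't already, both add 10 µM Y-27632 for the first 24 hours on filters, even with fresh cells. It helps them attach and spread, and a stressful replating can lower a whole batch's resistance.

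My next suspect is a reagent, particularly platelet-poor plasma-derived serum, KnockOut Serum Replacement or retinoic acid, if you use them. Make fresh retinoic acid in single-use aliquots, keep it dark at minus 80 °C, and use it at 10 µM. Compare lots on a split batch and reserve the winner. Replacing the serum with B-27 at 1:200 is an established way to reduce variability.

Third is the iPSC culture itself. Passages 38 to 52 aren't inherently too late, but if the poor runs came from older cells, or growth has sped up, compare with an early vial and check for acquired abnormalities, including 20q11.21 gain, which routine karyotyping often misses. I'd thaw that vial now and keep future runs within about ten passages of one bank.

To get compound testing scheduled, make a large batch and freeze it at the point of subculture. Thaw one vial onto filters, again with 10 µM Y-27632 for the first day, and accept the batch if it clears a preset threshold, say 1,500 Ω·cm². The remaining vials then give you tested cells on dates you choose.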